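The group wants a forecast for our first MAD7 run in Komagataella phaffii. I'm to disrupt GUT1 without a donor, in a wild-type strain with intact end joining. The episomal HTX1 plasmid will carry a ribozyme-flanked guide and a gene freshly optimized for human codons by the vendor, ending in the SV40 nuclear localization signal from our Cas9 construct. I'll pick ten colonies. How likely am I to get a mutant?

The obvious worry is that breaks won't become mutations without a template, but this strain has the end joining needed to make small insertions and deletions.

What gives me pause is that my expectations come from another protein's construct. An add-on that works on one protein can disappoint on a second, and two genes built to the same description needn't behave alike.

I have both uncertainties. SV40 is fine for Cas9 in this yeast, but usually gives only a few percent editing with MAD7, and often none. At 4%, my chance of at least one mutant in ten is 1 − 0.96^10, about a third. I would probably come up empty and blame the guide.

The signal from the host's Set7 protein generally performs much better, though no one has established why. It won't guarantee a high rate with a fresh optimization, because human-codon versions carrying it span roughly 20–90%. I need to settle the DNA sequence and signal in one decision.

I'll order an exact copy of a gene validated with Set7, tell the vendor to change nothing, and put Set7 in place of SV40 before the stop codon. Failing that, I'll compare several versions. I'll score 60 random colonies on glycerol and sequence a few. If about 60% are edited, ten colonies will be ample next time.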